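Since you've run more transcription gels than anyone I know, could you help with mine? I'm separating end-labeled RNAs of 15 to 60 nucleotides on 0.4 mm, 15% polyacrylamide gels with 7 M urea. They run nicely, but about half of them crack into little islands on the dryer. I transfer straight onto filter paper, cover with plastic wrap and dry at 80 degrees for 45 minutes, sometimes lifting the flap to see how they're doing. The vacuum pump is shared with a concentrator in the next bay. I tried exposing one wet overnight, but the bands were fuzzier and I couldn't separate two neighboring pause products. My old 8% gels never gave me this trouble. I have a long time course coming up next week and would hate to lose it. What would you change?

My best bet is that the gels lose vacuum before they are dry. A 15% gel tolerates this much less than an 8% gel, and both lifting the flap and opening the shared concentrator could shatter it. I'd make these changes, in order:

1. Keep the vacuum unbroken. Reserve the pump or valve off the concentrator, empty the trap, check the seal and leave the flap down.
2. Dry for longer and more gently, since 45 minutes may leave damp patches. Try 65 to 70 degrees for 90 to 120 minutes, then cool under vacuum for 15 minutes. Lift the flap before stopping the pump.
3. If cracking persists, soak the gel for 15 minutes in 10% methanol, 10% acetic acid and 3% glycerol to remove urea and keep it pliable. Support it on the glass plate, as it will stick to paper less readily, and check that your shortest RNAs are retained.

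Before next week, try the first two changes on a few spare gels, soaking half of each. If the unsoaked halves survive, you can skip the soak.

Your fallback is to expose the wrapped, undried gel to film at minus 80, with an intensifying screen if the label is phosphorus-32. Freezing stops the diffusion that probably blurred your pause products. Either way, load only half of each time point and freeze the rest for a rerun.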